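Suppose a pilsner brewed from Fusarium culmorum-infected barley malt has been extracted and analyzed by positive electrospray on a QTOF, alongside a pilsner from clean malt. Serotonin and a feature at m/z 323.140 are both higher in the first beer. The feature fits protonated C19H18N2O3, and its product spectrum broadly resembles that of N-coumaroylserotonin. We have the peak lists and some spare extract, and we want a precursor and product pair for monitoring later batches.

Begin with how the ions arise. A protonated amide of this family cleaves at the amide bond, leaving a charged acyl group and releasing a neutral amine. Therefore:

Neutral amine mass = precursor m/z − acyl ion m/z.

For coumaroylserotonin, the calculated balance is 323.139 = 147.044 + 176.095.

Now transfer one oxygen, 15.995 Da, from the acyl group to the amine. The balance becomes 323.139 = 131.049 + 192.090, describing cinnamoyl with oxygenated serotonin or an isomer. The reverse transfer gives 163.039 + 160.100, describing caffeoyl with tryptamine.

The sum never changes, so precursor mass cannot decide among them. Shared fragments can keep spectra similar, and increased serotonin does not locate an oxygen. We must read the acyl term from the sample.

In this kind of beer, expect it near 131.050, which a coumaroylserotonin transition would miss. If it is there, select 323.1 → 131.05 and optimize on the extract. Spiked coumaroylserotonin should appear separately at 147.04.

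Subtraction supplies only the amine's mass, leaving its identity tentative. Evidence across malts is thin, so repeat the calculation for new materials.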